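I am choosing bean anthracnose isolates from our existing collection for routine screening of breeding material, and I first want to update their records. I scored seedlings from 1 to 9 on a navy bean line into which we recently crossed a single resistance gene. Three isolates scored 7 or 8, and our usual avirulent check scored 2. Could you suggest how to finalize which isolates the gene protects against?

Leave those three records undetermined until you have tried the gene in another host. Moving a gene into a new background can weaken its effect enough for isolates it recognizes to cause severe symptoms. Because that loss need not affect all isolates equally, your check can score 2 on a line that misclassifies others.

Start with confirmed, homozygous seed of a single-gene line known to give strong resistance, together with its susceptible parent. Establish the resistant and susceptible ranges using several avirulent standards and a virulent standard. Next, put your three isolates on both hosts and rate about eight seedlings apiece, early and again at the final reading. Note mixed reactions or resistance that fades, and redo any test that leaves the parent short of full disease.

Record avirulence where the strong line clearly resists, and virulence where it is nearly as diseased as its parent.

This advice extends limited canola blackleg evidence to beans. Grow the navy line in the same trays to learn whether background matters for your gene.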